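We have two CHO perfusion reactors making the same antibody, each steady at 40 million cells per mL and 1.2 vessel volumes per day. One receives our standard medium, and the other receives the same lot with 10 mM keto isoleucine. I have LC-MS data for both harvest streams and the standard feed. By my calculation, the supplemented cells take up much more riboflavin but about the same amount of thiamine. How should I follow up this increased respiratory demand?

Using one feed value for both reactors is customary, but it counts vitamin lost in the bag as uptake. Keto isoleucine at 10 mM may remove roughly two thirds of fresh medium's riboflavin, while thiamine holds steady despite forming adducts. That estimate is too uncertain to use as a correction.

Quantify riboflavin in each feed by standard addition. Recalculate q = D × (Cin − Cout)/Xv from each reactor's perfusion rate, own inlet and outlet concentrations, and viable density, subtracting cell-free loss under reactor conditions. If the feeds differ, restore riboflavin and compare again before invoking respiration.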